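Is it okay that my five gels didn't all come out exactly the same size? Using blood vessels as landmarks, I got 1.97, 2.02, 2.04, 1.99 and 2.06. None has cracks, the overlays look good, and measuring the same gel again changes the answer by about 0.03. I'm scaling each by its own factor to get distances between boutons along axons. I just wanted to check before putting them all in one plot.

Yes, put them all in one plot. Your factors average 2.02 with a standard deviation of about 0.04, or under 2%, which is close to the variation you get from remeasuring a single gel. With good overlays and no cracks, that is very consistent expansion.

Scaling each gel by its own factor is the right approach. Label the axis as pre-expansion distance and give the range of factors in your methods. Coloring the points by gel or animal will let readers see how well the samples agree.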